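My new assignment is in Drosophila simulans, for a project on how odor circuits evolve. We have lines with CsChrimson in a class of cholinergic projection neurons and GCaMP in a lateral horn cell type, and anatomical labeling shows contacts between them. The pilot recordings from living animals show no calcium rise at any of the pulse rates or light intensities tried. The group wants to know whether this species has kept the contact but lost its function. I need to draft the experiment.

A lost function and a pathway held down by inhibition would both give these traces. More light won't reliably distinguish them, so my plan has to center on removing inhibition. The input is cholinergic, which makes that reasonable. It would be unsuitable if transmission used the receptors I'm blocking, and needless if I already had responses.

I'll aim at the dendritic contact zone and keep axonal regions apart, since they might obscure a local effect. Each animal starts in carbogenated saline and gets four 5 s red trains (40 Hz, 10 ms pulses) separated by 20 s.

Then comes the step that matters most. I'll soak the brain for 15 minutes in 150 µM picrotoxin, against GABA-A and glutamate-gated chloride channels, with 50 µM CGP54626, against GABA-B. I'll rerun the trains in that solution, and also test picrotoxin at 300 µM with CGP54626 unchanged. These amounts come from one connection, and the drugs weren't tried singly, so I must check how both doses behave in simulans. There's no use adding tetrodotoxin or excitatory antagonists before I have a signal.

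I expect spontaneous firing that could fool me. Siblings raised without retinal get the identical bath, as would animals lacking the contact if we had any. Only stimulus-locked rises qualify. I'd also like to image a known partner to check that our CsChrimson line works.

I'll budget 10-20 animals per group, split by sex and mating status. My F0 is the mean from −10 to −0.2 s, and ΔF/F is (F − F0)/F0. I'll subtract the mean of the last prestimulus second, integrate from 0 to 6 s, average within animals, and apply Mann-Whitney tests with Holm correction.

A response exclusive to drugged experimental animals would argue against loss of the pathway. It wouldn't identify a direct synapse, the source of inhibition or any state dependence. The saline data go in the figure regardless, and if everything stays flat, I still can't claim evolutionary loss.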